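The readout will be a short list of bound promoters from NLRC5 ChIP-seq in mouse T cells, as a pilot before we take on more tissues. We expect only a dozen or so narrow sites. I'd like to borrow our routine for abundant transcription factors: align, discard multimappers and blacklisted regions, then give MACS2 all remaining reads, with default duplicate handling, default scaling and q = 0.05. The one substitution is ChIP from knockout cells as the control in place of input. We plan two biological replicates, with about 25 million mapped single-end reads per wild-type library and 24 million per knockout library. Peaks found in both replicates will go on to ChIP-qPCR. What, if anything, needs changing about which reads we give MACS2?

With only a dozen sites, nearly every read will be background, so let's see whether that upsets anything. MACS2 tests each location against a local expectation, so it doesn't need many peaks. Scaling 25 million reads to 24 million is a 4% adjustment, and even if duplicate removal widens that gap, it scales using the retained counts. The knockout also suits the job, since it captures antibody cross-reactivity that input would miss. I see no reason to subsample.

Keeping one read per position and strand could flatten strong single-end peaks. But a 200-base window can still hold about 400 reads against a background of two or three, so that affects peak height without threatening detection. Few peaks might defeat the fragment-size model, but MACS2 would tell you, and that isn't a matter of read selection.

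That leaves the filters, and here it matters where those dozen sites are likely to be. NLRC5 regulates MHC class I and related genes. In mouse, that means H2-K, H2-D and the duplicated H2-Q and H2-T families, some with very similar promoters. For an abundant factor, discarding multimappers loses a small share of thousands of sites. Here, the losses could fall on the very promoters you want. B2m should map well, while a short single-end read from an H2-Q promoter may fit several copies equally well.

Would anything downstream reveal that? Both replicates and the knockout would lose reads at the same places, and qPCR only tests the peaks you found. So the question is how much of a peak would have to disappear before we failed to call it. Reads come from a few hundred bases around each site, and a read can be placed if it covers a base or two that distinguishes its copy. Similar promoters will therefore usually lose some of their reads and keep others. Against a background of two or three, a few dozen surviving fragments are enough, so a well-enriched site can lose a good share and still pass.

A promoter that is virtually identical to another across the whole region could be missed, as could a weak site. But placing ambiguous reads at random wouldn't tell you which copy was bound, and it could put a peak on an unbound one. Your pilot needs a short list of identifiable promoters to take to qPCR, and uniquely placed reads serve that purpose. Just avoid treating absence from the list as proof that a close paralogue is unbound.

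I'd change nothing about the reads. Your wild-type and knockout depths are nearly equal, so give MACS2 everything that passes the usual filters, with default duplicate handling and scaling at q = 0.05, and take the peaks shared by both replicates on to ChIP-qPCR.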